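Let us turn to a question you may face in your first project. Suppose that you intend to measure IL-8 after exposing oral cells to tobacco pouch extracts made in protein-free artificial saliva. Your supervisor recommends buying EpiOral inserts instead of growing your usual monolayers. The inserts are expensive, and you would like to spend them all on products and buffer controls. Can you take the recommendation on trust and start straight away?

The advice is sound, but you still need a check. Primary oral epithelial monolayers in EpiLife release more IL-8 as this saliva goes from 5 to 20%, reaching about fifteen times baseline with normal viability. EpiOral shows no consistent increase. Yet tissues do respond to saliva: full-thickness ones lower their IL-6.

So apply product-free saliva apically at 20–100%, beside buffer and air controls, and measure every intended endpoint. Trust a flat result only if a known inducer works with saliva present. Buy the inserts, and let those readings settle recipe, strength and tissue type together.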